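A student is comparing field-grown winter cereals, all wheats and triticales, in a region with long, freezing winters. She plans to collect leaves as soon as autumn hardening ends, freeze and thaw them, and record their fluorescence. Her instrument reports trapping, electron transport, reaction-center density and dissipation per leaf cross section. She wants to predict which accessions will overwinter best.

Move the collection to late winter, taking undamaged leaves after weeks of frost and before spring growth.

**1. Why is her original date worse?**
Freshly hardened leaves track plant survival weakly, perhaps because their membranes have not yet experienced repeated freezing.

**2. How can she assess a run before spring?**
Within each species and date, she should correlate accession means for trapping, electron transport and reaction-center density with dissipation. Unless all correlations are negative, she should collect again later.

**3. What does passing allow?**
She can provisionally call high scorers hardier. The check is retrospective, so important choices need regrowth tests.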